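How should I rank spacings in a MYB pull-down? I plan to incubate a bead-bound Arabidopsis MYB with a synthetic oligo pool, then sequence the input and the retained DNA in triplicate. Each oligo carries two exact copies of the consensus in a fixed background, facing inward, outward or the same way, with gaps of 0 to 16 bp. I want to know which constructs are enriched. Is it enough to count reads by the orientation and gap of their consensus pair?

A count of consensus pairs sees a site only when both halves match the consensus. That matters in genomic or random DNA, because some plant MYB dimers, facing outward 0–1 bp apart, prefer entirely different bases in one half. Finding those sites takes a matrix learned across the whole dimer.

Every construct in your pool, however, was made with two exact copies. Orientation and gap identify each one, including the tightest, so counting answers your question.

1. Make a lookup table of the constructs, giving the orientation and gap of each. Define the gap once, as the number of bases between the two copies, and treat a read and its reverse complement as the same construct.

2. Trim adapters, filter on quality and assign each read by its consensus pair. Discard reads that don't match the expected design, using the same rule for input and retained DNA.

3. Check that each construct is well represented in the input. Flag those with very few reads, since a small denominator makes a ratio unstable.

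4. Divide each construct's count by the total assigned reads in its sample, which removes differences in sequencing depth.

5. For each replicate, calculate enrichment as the construct's fraction in retained DNA divided by its fraction in the input. This correction matters most, because synthetic pools are uneven and an abundant oligo can give many reads without being preferred.

6. Take the base-2 logarithm and plot it against gap, with one curve per orientation. Show all three replicates so that readers can compare differences between spacings with the scatter.

Describe the result as the relative enrichment of constructs carrying two consensus copies. You need no SELEX run or learned matrix for that, so go ahead and rank the pool from your counts.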